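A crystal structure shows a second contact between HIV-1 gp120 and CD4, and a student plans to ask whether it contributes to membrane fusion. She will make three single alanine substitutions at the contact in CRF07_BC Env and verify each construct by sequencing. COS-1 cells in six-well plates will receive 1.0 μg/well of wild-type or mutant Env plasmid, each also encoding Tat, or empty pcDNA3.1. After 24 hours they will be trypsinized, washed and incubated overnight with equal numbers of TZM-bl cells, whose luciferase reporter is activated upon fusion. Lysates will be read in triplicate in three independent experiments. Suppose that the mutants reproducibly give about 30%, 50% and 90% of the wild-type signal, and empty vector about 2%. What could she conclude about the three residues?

I'll start with the trypsin, since it can cut surface Env as well as detach cells. A mutant might be more sensitive, but that damage would have to persist through the assay. The enzyme is washed away and the cells keep making Env overnight, so I doubt it could produce a twofold or threefold difference.

Next I wonder about Tat, which could activate the reporter without fusion if it escaped from damaged cells. Empty pcDNA3.1 lacks Tat, so the 2% background doesn't test this. However, free Tat activates these cells inefficiently, and leakage should be similar across constructs. A common background would slightly understate the defects without creating them. The transfection reagent, washes and plastic are likewise shared, and substitutions in gp120 lie outside the Tat coding sequence.

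Then there are the alanines themselves, which might change how much Env is available. To explain everything, they would need to remove roughly 70% and 50% of functional surface Env, assuming a proportional response. Single substitutions in the same vector seldom change synthesis that much. Folding and processing are more sensitive, but residues at an exposed contact are usually more tolerant than buried ones. I think this is the less likely explanation, although it limits how firmly she can assign a mechanism. Surface staining and a blot for gp160 cleavage would address it.

I would conclude that the first two residues contribute to Env-mediated cell fusion, with alanine reducing activity by about 70% and 50%, while the third side chain is largely dispensable in this assay. That supports a role for the second contact, with unequal contributions from its residues. It does not by itself show that weaker CD4 binding is the cause, which would need comparable surface Env and a binding measurement.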